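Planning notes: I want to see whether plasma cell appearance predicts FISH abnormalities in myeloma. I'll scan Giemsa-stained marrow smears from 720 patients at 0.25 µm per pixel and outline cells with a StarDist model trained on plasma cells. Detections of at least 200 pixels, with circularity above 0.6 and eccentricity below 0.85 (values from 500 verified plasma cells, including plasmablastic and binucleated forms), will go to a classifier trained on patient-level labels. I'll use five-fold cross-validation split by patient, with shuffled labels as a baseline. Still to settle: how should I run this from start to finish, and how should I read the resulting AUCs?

I first wonder whether the filters discard informative plasma cells. At this resolution, 200 pixels is 12.5 µm², a circle about 4 µm across, far smaller than any intact plasma cell. The eccentricity limit allows cells almost twice as long as wide, and the circularity limit is lenient. Since the reference cells included plasmablastic and binucleated forms, substantial selective loss seems unlikely.

Could staining or scanning batches predict the labels? Only if they track FISH status, which nothing here suggests, though I would tabulate this because shuffling would not expose it.

I would proceed as planned: scan, segment, filter, glance over accepted and rejected detections, and pool cells into one prediction per patient for each abnormality. I would stratify the patient folds by label, keep all tuning within the training folds, and repeat the training with labels shuffled between patients. I would report out-of-fold AUCs with patient-level confidence intervals and positive counts. Shuffled AUCs should centre on 0.5. Values clearly above their spread mean that appearance predicts the abnormality in this cohort, with roughly 0.7 being modest and 0.8 or more potentially useful for triage after external validation. Values near 0.5 mean this method found no signal, which is weak evidence of absence for rare abnormalities.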